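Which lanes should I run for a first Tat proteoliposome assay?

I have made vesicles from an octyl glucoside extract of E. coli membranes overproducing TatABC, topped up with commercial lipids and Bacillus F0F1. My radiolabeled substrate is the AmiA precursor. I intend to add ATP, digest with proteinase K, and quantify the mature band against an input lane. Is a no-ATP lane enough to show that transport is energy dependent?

Before choosing lanes, add MPIase to those vesicles, or every digested lane will probably be blank. Tat appears to need this glycolipid for precursor recruitment, and too little survives reconstitution, however active the source membranes were. Commercial lipids will not dependably make up the shortage.

Get MPIase purified from E. coli and incorporate it into phospholipid liposomes together with dioleoylglycerol, both at 25% of the phospholipid. Mix your vesicles with these at 4:1 by phospholipid, for about 5% each. Fuse by freezing, thawing and sonicating three times, and pass through 0.4 µm pores.

Also, do not wait for a mature band. The signal peptide can remain attached after transport, so include protected precursor when dividing by input, and correct for the amounts loaded.

For energy dependence, add protonophore and no-F0F1 lanes. For specificity, use Tat-free vesicles, a twin-lysine substrate and detergent during digestion. Pelleting proves nothing, since the mutant binds too. Finally, include a fusion without MPIase, because the evidence is limited and you should verify it for AmiA.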